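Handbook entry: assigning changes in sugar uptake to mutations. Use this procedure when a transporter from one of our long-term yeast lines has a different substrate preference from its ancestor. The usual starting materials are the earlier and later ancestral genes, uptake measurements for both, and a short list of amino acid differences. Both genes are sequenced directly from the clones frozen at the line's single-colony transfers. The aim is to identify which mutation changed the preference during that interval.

Ancestors inferred from sparse descendants can make later, repeated gains look like one early mutation. Our ancestors are sequenced from frozen clones, so the interval is known and ordinary mutagenesis is enough.

1. Introduce each difference into the earlier gene and measure uptake, to test sufficiency.
2. Revert promising changes in the later gene, to test necessity.
3. Combine changes if none explains the shift alone, because residues can interact.
4. Report the changes that account for the shift as its cause, since their timing was observed directly.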